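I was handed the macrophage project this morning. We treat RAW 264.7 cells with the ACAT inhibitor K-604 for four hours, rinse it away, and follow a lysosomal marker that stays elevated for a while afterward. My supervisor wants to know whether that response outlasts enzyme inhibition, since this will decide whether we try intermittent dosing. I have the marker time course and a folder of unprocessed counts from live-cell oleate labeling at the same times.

Everything hinges on when the enzyme comes back, and I can't get that from this folder. Blocking ACAT lets cholesterol pile up beside it, so a partly recovered enzyme could match vehicle labeling and then exceed it. I would date recovery too early and might claim a lasting response while ACAT was still inhibited. A ratio to triglyceride counts would leave that extra substrate uncorrected.

I need fresh plates and an assay in which I set the cholesterol supply. At each marker time, I'll solubilize treated and vehicle cells in 2.5% CHAPS with 1 M KCl, then dilute 10 µL into 100 µL of micelles made from 1.8 mM cholesterol, 11.1 mM phosphatidylcholine and 9.3 mM taurocholate. After ten minutes with labeled oleoyl-CoA at 37°C, I'll count the TLC-purified ester, subtract blanks, and calculate activity per milligram as a percentage of matched vehicle.

K-604 inhibition survives this handling, though I'll include an unrinsed dose series to be sure. I can say the response outlasts inhibition only if it persists after micelle activity has returned.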